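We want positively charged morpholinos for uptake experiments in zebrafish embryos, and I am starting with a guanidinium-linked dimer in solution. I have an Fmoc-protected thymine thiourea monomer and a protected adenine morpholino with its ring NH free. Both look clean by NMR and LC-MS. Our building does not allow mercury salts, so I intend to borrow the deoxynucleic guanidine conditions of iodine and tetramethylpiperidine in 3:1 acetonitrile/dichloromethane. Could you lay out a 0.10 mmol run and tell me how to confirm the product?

Change the base before you start. Use a large excess of N-ethylmorpholine (NEM) and leave out tetramethylpiperidine (TMP).

Iodine and base turn your thiourea into a carbodiimide. The primary amines in the borrowed procedure capture it well, but your morpholino is a secondary amine, and so is TMP. Despite its bulk, TMP competes, and its adducts become the major side products. Using less still leaves a competitor in the flask. NEM is tertiary and cannot form a stable guanidine, and it is mild enough that an excess raises the yield while leaving Fmoc intact.

1. Dissolve the adenine morpholino (0.11 mmol) in 2–4 mL of dry dichloromethane. Omit acetonitrile, because the thymine thiourea will not dissolve in the 3:1 mixture.
2. Add iodine (0.12 mmol, 30 mg).
3. Add NEM (1–2 mmol, 127–253 µL).
4. Add the thiourea (0.10 mmol) last.
5. Stir at room temperature. Sample at 15, 30 and 60 minutes, and continue until the thiourea is gone.
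6. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

The thiourea can disappear without giving any dimer, so identify what formed by LC-MS. The neutral product mass is the sum of your two monomers minus 33.99 Da. A species 15.98 Da below the thiourea is the urea, which means water got in. Fmoc loss subtracts 222.07 Da. A TMP adduct would lie 107.16 Da above the thiourea and should be absent here.

The reagents and their order are established, but the amounts, sampling times and wash are starting points, and the choice of base rests on limited evidence. Before committing more monomer, try small runs with about 5, 10 and 20 equivalents of NEM, and keep the loading at which the yield stops rising.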